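Five minutes in detergent washes lamin, the protein lining the nucleus, out of worm cells entering meiosis. It also washes out in certain phosphorylation mutants, although their lamin fails to shift normally into the nuclear interior. Possibly the phosphorylation that remains is all that extraction requires.

Now consider yeast dying in glucose without other nutrients. At the traditional dose, far above what full killing takes, some protective nutrients appear inactive, for reasons still unproven. Lower the glucose and their protection appears. In both settings, an extreme test makes unlike samples look alike.

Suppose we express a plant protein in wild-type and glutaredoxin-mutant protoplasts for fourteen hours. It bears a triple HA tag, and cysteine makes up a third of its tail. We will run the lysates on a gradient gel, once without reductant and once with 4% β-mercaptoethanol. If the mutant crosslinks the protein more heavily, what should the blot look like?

Notice that the first condition challenges none of the bonds, so weakly and strongly linked material can score equally. Like residual phosphorylation in the worm, one disulfide is probably sufficient. Both non-reduced lanes may well be solid oligomer, and you would underestimate the mutation's effect.

With yeast, you escape the extreme by using less glucose; here, you add some reductant. With so much cysteine, 4%, ordinarily considered complete, may reduce this protein only partly. The difference may therefore appear in your supposed control lanes, with more oligomer surviving in the mutant.

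Since the useful dose varies with construct and extraction, block thiols with N-ethylmaleimide and begin with matched aliquots at 0, 1, 4, 10 and 30%. Heat them identically, find where wild type shows both forms, and repeat the comparison there.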